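A pharmacologist would naturally assume that six days, enough for a drug to inhibit one cancer cell line, is enough to test another. With inhibitors of the enzyme MTAP, however, lines that look resistant then can prove highly sensitive by day twelve, possibly because they compensate at first by making more enzyme.

Something similar happens when rats learn to press a lever for nicotine. Some show no preference for the drug lever in early training, but develop one later, when each dose costs more presses. Perhaps careless pressing initially earns enough. Dropping them early undercounts the learners.

In both fields, the quickest individuals set a cutoff that slower ones fail.

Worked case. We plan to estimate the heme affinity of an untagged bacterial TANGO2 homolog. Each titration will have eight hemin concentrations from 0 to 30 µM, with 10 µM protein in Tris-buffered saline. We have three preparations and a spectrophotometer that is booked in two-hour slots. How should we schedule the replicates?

Any schedule contains an assumption about when the response is complete. The booking slot would act as the sixth day or the end of early training, and our protein may be the late responder. Every concentration would then be read prematurely, giving a shallow curve that suggests feeble binding or none. Replication would simply reproduce the error.

The actual timing must come from heme chemistry. A protein of this family can take over four hours to give a Soret peak with ferric hemin, whereas dithiothreitol (DTT) hastens and enlarges the peak. The evidence is mainly from one protein, and the reason is unsettled.

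Book a pilot day first. Incubate 10 µM protein and 10 µM hemin with and without 5 mM fresh DTT, in darkness at 20 °C. Scan at zero, 30 minutes and hourly to six hours, subtracting equally aged hemin-only and protein-only controls, since DTT can itself alter heme. Choose the better condition and find where the signal near 412 nm levels off. Then prepare each titration in separate tubes, staggering the starts so that every tube reaches that age during your slot.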